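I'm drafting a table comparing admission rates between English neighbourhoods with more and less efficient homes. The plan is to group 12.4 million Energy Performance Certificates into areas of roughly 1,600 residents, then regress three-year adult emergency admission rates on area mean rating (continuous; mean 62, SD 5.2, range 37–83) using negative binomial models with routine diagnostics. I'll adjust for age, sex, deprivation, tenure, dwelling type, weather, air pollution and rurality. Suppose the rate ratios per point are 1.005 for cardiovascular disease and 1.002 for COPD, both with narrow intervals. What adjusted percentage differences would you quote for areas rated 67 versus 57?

I'd quote about 5% higher cardiovascular admission rates and about 2% higher COPD admission rates in areas rated 67 than in areas rated 57.

The model is multiplicative, so a ten-point gap means raising each ratio to the tenth power. That gives 1.005^10 = 1.051 and 1.002^10 = 1.020. Both ratios exceed one, so it is the more efficient areas that have the higher adjusted rates.

Do I trust a single straight line through area means for this? It would worry me if we were comparing 37 with 83, where there are few areas and curvature could matter a lot. But 57 and 67 sit about one standard deviation either side of the mean, where most of the data lie and largely determine the slope. It would take a pronounced bend to make that slope misleading here, and your routine diagnostics should reveal one. The mean does hide variation among homes, but your table compares neighbourhoods by their mean rating, so it is the quantity you want. I'm comfortable with the linear estimate.

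For the final table, use the unrounded coefficients, calculating 100 × (exp(10β) − 1), and transform the confidence limits the same way. I'd head the column "Adjusted difference in admission rate, area mean rating 67 versus 57" and enter +5% for cardiovascular disease and +2% for COPD, each with its interval.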